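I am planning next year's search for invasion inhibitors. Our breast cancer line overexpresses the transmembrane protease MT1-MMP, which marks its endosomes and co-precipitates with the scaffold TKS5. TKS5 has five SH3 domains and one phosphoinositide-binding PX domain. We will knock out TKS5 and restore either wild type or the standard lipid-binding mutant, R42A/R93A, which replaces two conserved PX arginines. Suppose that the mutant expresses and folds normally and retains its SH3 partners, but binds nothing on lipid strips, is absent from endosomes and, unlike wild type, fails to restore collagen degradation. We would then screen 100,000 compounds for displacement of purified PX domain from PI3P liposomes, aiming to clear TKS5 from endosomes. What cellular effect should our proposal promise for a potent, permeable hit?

A hit will be scored as less purified PX domain on a PI3P liposome. For that to mean less TKS5 on endosomes, lipid binding must be what holds the whole protein there. My only evidence would be the mutant, so I need to ask whether replacing two arginines does the same thing as blocking a lipid.

Instability and misfolding are excluded. Could the five SH3 domains hold TKS5 in place despite a drug? The mutant keeps those partners and still misses endosomes, so they are insufficient, at least for recruitment.

That leaves MT1-MMP, which sits on these endosomes and co-precipitates with TKS5. Nothing says it is an SH3 partner. From what I know of the protease, its cytoplasmic tail is only about twenty residues long and lacks a conventional proline-rich docking site. PX domains can bind proteins as well as lipids, so this one could be contacting the protease. If the substitutions destroy that contact too, I would get every stated result even if PI3P were dispensable. Lipid strips cannot distinguish those possibilities. A compound could then clear my liposomes perfectly while TKS5 stayed attached to its protein anchor in cells.

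The collagen result does not settle it. The mutant loses all lipid binding, and TKS5 is also known to use PI(3,4)P2 at invadopodia. Lost degradation might originate there, so a hit could even protect collagen without clearing endosomes.

I cannot say that the protein anchor exists, but I am fairly sure these data do not establish PI3P dependence. I can test that cheaply by leaving the arginines intact and removing the lipid. Before screening, I will acutely inhibit VPS34 and follow wild-type TKS5 on MT1-MMP endosomes, using a PI3P reporter to confirm depletion. If TKS5 leaves, the screen is justified. If it stays, PI3P displacement is the wrong assay for our aim.

For now, the proposal should promise only inhibition of PX lipid binding, with endosomal clearance conditional on that experiment and reduced collagen degradation stated as a hypothesis.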